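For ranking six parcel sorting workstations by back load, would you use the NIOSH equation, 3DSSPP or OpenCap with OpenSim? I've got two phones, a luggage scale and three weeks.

I'd use the revised NIOSH equation. It suits your equipment and deadline, and it accounts for lifting frequency, which may separate sorting stations more than peak force does. Use the Variable Lifting Index if parcel weights and positions vary widely, or the Composite Lifting Index for a few distinct lifts.

Spend week one filming two or three workers per station for about 30 minutes each, from the side and behind, covering comparable busy periods. Weigh 30 to 50 parcels per station in a bag, or use the depot's records. Note hand height and reach at pickup and release, twist, grip, lifts per minute and work duration. Measure reach with a tape, since the index is very sensitive to it.

Calculate in week two, and keep week three for rechecks and writing. Shift the reaches by 5 cm and treat stations that swap places as tied.

3DSSPP is better if much of the work is one-handed, pushing or pulling, which NIOSH doesn't cover, or if you need spinal compression in newtons. Model typical and worst postures with the same body size throughout. Your luggage scale can give rough pulling forces.

OpenCap with OpenSim is worthwhile when fast movement is the research question, but conveyors block the view, and adding hand loads and a spine model could consume your three weeks.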